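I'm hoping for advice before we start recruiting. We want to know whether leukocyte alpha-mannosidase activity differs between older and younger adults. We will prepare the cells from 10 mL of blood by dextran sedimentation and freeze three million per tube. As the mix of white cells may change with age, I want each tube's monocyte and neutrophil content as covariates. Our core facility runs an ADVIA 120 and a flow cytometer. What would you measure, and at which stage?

Most people would run the finished suspension through the ADVIA and use its percentages. Those would give you distorted covariates. Sedimentation, however careful, causes neutrophils to let go of myeloperoxidase, and the instrument mistakes some of the faintly stained cells for monocytes. Neutrophils are so much more numerous that a modest spillover could double the apparent monocytes.

Start with a count and differential on untouched blood, and file it as the donor's baseline. Process both age groups on the same schedule. For the suspension, use the baso-channel total, which is independent of peroxidase, and divide three million by that concentration to get your aliquot volume. Stain a spare portion with lineage markers for flow cytometry, and multiply those fractions by three million for your covariates.

Report activity per leukocyte, as leftover red cells dominate the protein, and expect some lysosomal enzyme loss during preparation. The gating shift is documented only thinly, so inspect your first samples for a neutrophil cloud that slides left on the peroxidase plot while the baso pattern holds steady.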